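See no band on a blot of gut tissue, and you might declare it free of curli, a bacterial fibre. Yet curli must be broken up with acid to enter the gel, and one treatment can leave it stuck in the well, possibly because debris shields it.

Likewise, a greasy inhibitor can look feeble against a transporter set in short, saturated lipids, yet potent in a more natural mixture, possibly because it enters the first membrane poorly. In both cases, the target's surroundings seem to keep the reagent away, and we underestimate the result.

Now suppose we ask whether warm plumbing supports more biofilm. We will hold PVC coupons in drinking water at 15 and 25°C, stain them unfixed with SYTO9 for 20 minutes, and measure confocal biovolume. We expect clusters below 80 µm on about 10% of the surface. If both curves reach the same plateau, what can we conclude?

Our dye, like the acid and the inhibitor, has something to get through, namely each cluster's outer layers. Bigger clusters would hide more cells, shrinking any temperature difference.

So the plateau alone is inconclusive. Even such meagre films can contain clusters with unstained centres, probably from poor dye entry, and cells can increase four- to tenfold without biovolume following. Repeated acid treatment recovers curli, but stronger staining remains unproven, so we need independent evidence. Inspect vertical sections through the biggest clusters, and measure cell counts and intracellular ATP on a second piece of every coupon. Where cores are dark, compare the temperatures using those numbers.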